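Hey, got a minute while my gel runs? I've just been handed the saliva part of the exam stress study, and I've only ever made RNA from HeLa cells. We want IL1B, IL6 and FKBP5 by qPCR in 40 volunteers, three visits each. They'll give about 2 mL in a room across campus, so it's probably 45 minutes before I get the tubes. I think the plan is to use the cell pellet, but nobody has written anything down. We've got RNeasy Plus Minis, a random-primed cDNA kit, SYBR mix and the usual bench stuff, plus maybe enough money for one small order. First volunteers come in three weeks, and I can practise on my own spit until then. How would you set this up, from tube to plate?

I'd use the pellet and your RNeasy Plus kit, and spend the order on primers, RNase-free DNase and mixed 0.5 and 1.0 mm ceramic beads. Check you have enough columns for 120 samples plus practice.

Collect passive drool at the same time of day, after an hour without food, drink or brushing, straight onto ice. Keep the delay consistent. Spin at about 1,000 g for 10 minutes at 4°C, rinse with cold PBS, and lyse in 350 µL RLT Plus with beta-mercaptoethanol (600 µL if viscous). Shear through a needle and freeze at minus 80°C.

Extract each person's three visits together. Bacteria that survive lysis can carry DNA past the eliminator, so first vortex the lysate with beads for 5 minutes, spin at 12,000 g for 1 minute and load the supernatant. This is a sputum method, so check it on your spit by no-RT 16S PCR, with and without beads, adding on-column DNase if DNA persists. Elute in 30 µL. Much of the RNA will be bacterial, so reverse transcribe a fixed volume and dilute the cDNA only about threefold. Run triplicates with intron-spanning amplicons under 120 bp, melt curves and no-RT controls. Normalise to two or three references, trying RPLP0, ACTB and B2M. Add PTPRC, since changing leukocyte content can mimic IL1B induction.

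This week, compare your own spit processed immediately and after 45 minutes on ice, then try a few colleagues. IL6 is the likeliest to be undetectable, so check it early. If the delay costs more than a cycle or shifts normalised expression, spin and lyse at the collection site, or buy a cell RNA stabiliser instead.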